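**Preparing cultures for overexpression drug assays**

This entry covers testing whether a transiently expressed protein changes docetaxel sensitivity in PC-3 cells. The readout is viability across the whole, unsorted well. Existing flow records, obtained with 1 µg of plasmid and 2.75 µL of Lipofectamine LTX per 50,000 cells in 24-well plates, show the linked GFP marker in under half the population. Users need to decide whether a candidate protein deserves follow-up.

One microgram per well is a heavy load for PC-3, which admits DNA easily and reacts to it with interferon. That dose can reduce the expressing fraction, letting untransfected cells mask a real change in drug sensitivity.

1. Transfect triplicates with 0.05, 0.1, 0.25, 0.5 and 1 µg before any drug work. Expect the best coverage near 0.1 µg, but verify it, because support comes from just one reporter and reagent.
2. Dispense 2.75 µL of lipid throughout. The higher lipid-to-DNA ratio may contribute to the benefit.
3. Omit carrier DNA, since it may restore the stimulus you are removing.
4. Measure GFP frequency, intensity and viable count at 24 and 48 hours, as they may peak at different doses. Select the lowest dose that gives maximal frequency with adequate expression.
5. Compare IFNL1 by RT-qPCR across doses and lipid-only wells. Downstream antiviral genes tend to stay induced and distinguish doses poorly.
6. Run the drug assay with candidate and control plasmids separately at the selected dose, so that unequal DNA loads cannot mimic a protein effect.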